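In a mixture of oligosaccharides built from the same sugar, a fungal AA3_1 dehydrogenase favors longer chains more than its single-substrate constants predict. It oxidizes cellotetraose faster than cellobiose and cellotriose, although the three have nearly equal kcat/KM values and are converted at similar speeds alone. Xylotriose and xylotetraose outpace xylobiose severalfold when mixed, although the constants predict under twofold. Predicting consumption from kcat/KM ratios or separate time courses therefore misleads.

The cause is unknown. Inhibition by the aldonic acid products is an untested explanation. Alternatively, the sugars may compete normally, with imprecise constants and nearly saturated single-sugar reactions hiding the preference. Measuring the mixture works either way.

To establish chain-length preference, follow every sugar and its acid in an equimolar mixture, alongside each sugar alone, in triplicate under your conversion conditions. A working recipe uses 250 µL containing 5 mM of each sugar and 0.2 mM benzoquinone in 10 mM ammonium acetate, at pH 5.5, 30 °C and 400 rpm. Add 1.25 mU dehydrogenase and 3.75 mU laccase for one sugar, and triple both for three sugars. Laccase regenerates benzoquinone, the electron acceptor. Sample at 1, 3, 7 and 24 hours, and compare partly converted samples, because complete conversion hides the order.

The cost is having to resolve each compound. Use calibrated hydrophilic interaction chromatography with evaporative light scattering detection. Mass spectrometry peak ratios are quicker but overestimate conversion.

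Before relying on constants for another enzyme or other conditions, mix the shortest and longest sugars equally and stop near half conversion. Include a dehydrogenase-free control, and react the long sugar alone to detect hydrolysis. From chromatographic fractional conversions f, calculate selectivity as ln(1−f_long)/ln(1−f_short). If it differs from the kcat/KM ratio beyond both errors, without hydrolysis, plan from mixture time courses. If it matches with narrow errors, use the constants for that pair under those conditions. This detects a mismatch without identifying its cause.

The effect is established for one enzyme, TmXdhA, with linear chains of two to four residues under the conditions above. Other enzymes, longer chains and real hydrolysates need checking. Across sugar types, shorter chains can win: xylotriose outpaces cellotetraose, as the constants predict.

For one purified sugar, use its own time course. If only final yield matters and conversion is confirmed complete, an endpoint assay is enough. When it matters which chain length is consumed first, measure the mixture.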